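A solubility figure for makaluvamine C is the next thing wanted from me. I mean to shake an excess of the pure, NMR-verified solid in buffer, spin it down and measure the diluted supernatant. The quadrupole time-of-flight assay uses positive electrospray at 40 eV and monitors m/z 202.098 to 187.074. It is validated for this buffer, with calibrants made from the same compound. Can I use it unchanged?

A hasty rejection of this assay would confuse measuring an amount with proving a structure. The transition is a methyl loss, which cannot establish N-methylation in an unknown, since methyl-free makaluvamine I also drops •CH₃ and CH₄ at these settings.

My solid's identity, however, comes from NMR, and the validated signal only has to report how much dissolves. That works wherever the departing carbon originates. I'll use the assay unchanged, read the concentration from the makaluvamine C calibration curve, multiply by the dilution factor and report the solubility.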